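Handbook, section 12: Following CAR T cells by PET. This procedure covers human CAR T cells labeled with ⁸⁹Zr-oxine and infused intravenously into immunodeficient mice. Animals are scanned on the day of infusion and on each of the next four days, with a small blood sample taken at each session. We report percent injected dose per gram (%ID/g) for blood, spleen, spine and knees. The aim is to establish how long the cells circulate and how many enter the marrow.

Run this procedure under chelation. Zirconium escaping from dying cells can inflate blood exposure severalfold and account for most skeletal signal. Killed-cell controls only demonstrate the error.

1. **Give deferoxamine at 50 mg/kg intramuscularly.** It binds escaped zirconium for excretion and is poorly absorbed by mouth. If you change to ⁶⁸Ga, use deferiprone at 26 mg/kg by gavage, which suits that metal better.
2. **Begin 30 minutes before infusion and continue three times daily until the final scan.** This matters most, because release never stops and bone holds zirconium tightly. Alternate legs, and list the injections in your animal approval.
3. **Include mice given labeled cells alone.** The gap between groups estimates removable background. Expect little gap for four hours, then climbing bone signal without chelator and a decline after about a day with it. Lungs should agree, although spleen may read lower under chelation.
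4. **Incubate labeled cells in chelator and in buffer.** Retention should be equal, showing that live cells are not stripped. Use detergent-lysed cells as the release control, and test 30 minutes and longer.
5. **Inject free ⁸⁹Zr with and without chelator in additional mice.** Clearance is incomplete, and this measures what remains.
6. **Check blood by human-specific qPCR.** Calculate %ID/g = 100 × cells per gram ÷ cells injected. The ratio of areas under the radioactivity and qPCR curves should approach one. Correlation can look excellent despite a large error.
7. **Count marrow and bone separately at necropsy.** Real marrow homing should survive chelation.

Support for this procedure is limited to small, short mouse experiments, with qPCR validation only in blood. Doses are not optimized, so pilot longer courses. Residual signal may be engulfed debris. The benefit is untested for covalent surface labels, and chelation may be unsuitable if kidneys are impaired or iron depletion affects your biology.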